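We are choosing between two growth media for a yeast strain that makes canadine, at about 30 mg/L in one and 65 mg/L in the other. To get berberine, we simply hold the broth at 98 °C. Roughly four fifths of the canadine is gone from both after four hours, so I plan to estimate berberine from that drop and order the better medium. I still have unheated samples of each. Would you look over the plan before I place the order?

Canadine disappears from hot broth long before berberine finishes forming. Its signal is lost at the first step of a four-electron oxidation, so your estimate could be three to five times the berberine actually present. Much of the shortfall is often recoverable, and 36 hours of heating can give about four times the early product.

Measure starting canadine (S0) and berberine (P0) in each medium, and calibrate berberine up to 0.99 × S0 + P0 in mg/L. Heat capped replicates with equal air headspace at 98 °C, assaying both compounds (S and P) at 0, 4, 12, 24, 36 and 48 hours.

In molar units, work out consumption, 1 − S/S0, net yield, (P − P0)/S0, and the deficit, S0 − S − (P − P0). The deficit probably represents intermediates, which you can check by seeing whether late berberine gains exceed canadine losses.

Choose your medium only when berberine holds steady, within replicate error, over many hours. Each medium needs its own curve, because net yields vary from about a third to about 80%.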